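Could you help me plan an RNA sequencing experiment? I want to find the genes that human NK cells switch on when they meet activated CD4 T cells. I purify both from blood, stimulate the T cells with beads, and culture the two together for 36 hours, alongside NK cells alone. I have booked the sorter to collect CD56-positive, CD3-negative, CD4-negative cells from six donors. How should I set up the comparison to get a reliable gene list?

Your sort excludes CD3 and CD4 after contact with activated T cells. NK cells can acquire CD3 there, sometimes a third or more of them, and can turn CD4-dim. You would probably discard the very responders you want, and no sequencing analysis can restore them.

Confirm NK purity, then give the NK cells 5 µM CFSE for 10–15 minutes at room temperature before they meet T cells. Quench, wash well, and use this batch in both arms. Keep unlabelled NK cells to assess dye effects.

Dissociate the cultures with EDTA and pipetting, and use no FITC antibodies. Sort live CFSE-positive singlets, confirming CD56 and including CD3-positive and CD4-dim cells. Reject wide-pulse events as bright as T cells, since conjugates would contribute T cell RNA. A T-only sample should yield almost nothing.

The activation bias is inferred, and the marker evidence covers few donors, so run a pilot. Record what fraction your original gate excludes, and compare CD69 in excluded and retained cells. Then sequence the whole labelled population and compare conditions with donor as a blocking factor.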